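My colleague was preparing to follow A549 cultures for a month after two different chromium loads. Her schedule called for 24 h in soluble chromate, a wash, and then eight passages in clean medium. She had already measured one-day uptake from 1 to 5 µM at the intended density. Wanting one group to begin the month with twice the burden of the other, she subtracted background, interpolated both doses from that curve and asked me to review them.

Her doses can stand. One-day readings mislead when they are used to forecast weeks of continued dosing, during which passaged A549 cells can drop to roughly a third of their initial burden. Her exposure ends at the wash, and her target is the load at that moment. The curve therefore covers the right duration at the right density. She should use the two interpolated doses, digest sister wells at the wash to confirm the twofold difference, and carry on with the passages as scheduled.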